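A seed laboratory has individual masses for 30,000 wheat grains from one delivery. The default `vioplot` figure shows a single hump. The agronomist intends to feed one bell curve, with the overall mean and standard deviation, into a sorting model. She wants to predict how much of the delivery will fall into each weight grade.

Run `diptest::dip.test(mass)` on unrounded masses before adopting that curve, and treat a small p-value as evidence against one mode. The reason follows from how a delivery arises.

Suppose two fields contribute equally, each giving Gaussian masses with spread σ, with means d apart. Gaussian smoothing of bandwidth h widens each component to variance s² = σ² + h². At the midpoint, the plotted curve's second derivative is proportional to d²/(4s²) − 1. A valley therefore requires d > 2√(σ² + h²).

For d = 2.5σ, the real valley vanishes once h reaches 0.75σ, however many grains were weighed. Default `vioplot` can hide gaps of about this size, and textbook bandwidth rules need not describe its smoothing. The dip test uses no bandwidth.

Confirm the shape with `DataVisualizations::MDplot` and a fine histogram. If two peaks emerge, use the observed grade fractions, because one bell curve would overfill a narrow central grade. Even with h = 0, groups under 2σ apart merge, so a negative test establishes neither one source nor a Gaussian shape.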